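A bright spot in strand-specific chromosome staining seems to prove that the BrdU-labelled DNA strand was selectively digested. In fly testes fixed with strong acid, however, spots appear without BrdU, probably because acid breaks expose either strand to digestion. Preparation can manufacture the very thing being scored.

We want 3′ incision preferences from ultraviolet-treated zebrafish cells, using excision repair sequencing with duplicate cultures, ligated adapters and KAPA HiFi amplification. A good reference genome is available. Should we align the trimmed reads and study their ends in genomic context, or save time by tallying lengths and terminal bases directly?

Here too, an enzyme is trusted to accept only properly marked molecules, and any others it accepts will yield convincing impostors.

- The BrdU mark corresponds to the 3′ adapter.
- Digesting unlabelled strands corresponds to amplifying unligated fragments.
- False spots correspond to false ends.

KAPA HiFi can copy unligated fragments, probably by mispriming on insert bases matching the adapter's start. Trimming removes them, shifting cuts toward the lesion and inventing a downstream motif. In zebrafish this is a suspicion, but unlike false spots, suspect reads can be removed afterwards.

Choose alignment, which reveals the missing bases. At each read length, compare the three downstream bases with the adapter's first three. If matches exceed chance, particularly in short reads, drop matching reads of all lengths, and matching background sites, before scoring incisions.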